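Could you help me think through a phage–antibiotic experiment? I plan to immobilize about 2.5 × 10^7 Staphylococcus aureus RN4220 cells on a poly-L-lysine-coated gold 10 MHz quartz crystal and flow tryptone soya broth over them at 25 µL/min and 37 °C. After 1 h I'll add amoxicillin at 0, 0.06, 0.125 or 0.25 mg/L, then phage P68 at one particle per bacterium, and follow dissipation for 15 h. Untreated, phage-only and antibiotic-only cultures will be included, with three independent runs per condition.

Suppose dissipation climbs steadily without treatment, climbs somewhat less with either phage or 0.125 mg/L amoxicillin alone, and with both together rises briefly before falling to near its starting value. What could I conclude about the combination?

Your cells spend their first hour attached to polylysine in warm, continually renewed broth, so they should be growing when treatment arrives. Any stress from the coating is shared across conditions, and the untreated climb shows that it does not prevent growth. Amoxicillin then weakens newly made wall, while P68 adsorbs and begins replicating. At one particle per cell, at least a third initially escape infection, and flow removes some phage, so growth can outpace phage alone. With weakened walls and slower growth, that balance can tip. A brief rise followed by a fall fits the delay needed for infection and lysis.

Amoxicillin could adsorb to the sensor, but it would have to cancel the signal from a bacterial layer to explain this result. A monolayer of such a small molecule is roughly a nanometre thick and adds almost no dissipation. It would also appear in your antibiotic-only runs, and would not produce a delayed fall requiring phage.

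A more relevant limit is that the crystal senses only roughly the nearest 200 nm of liquid, so damaged cells that detach can resemble cells that burst. Lysis is the likelier main cause with a lytic phage and a wall-active drug, although some survivors could remain or wash away. Your starting value may also already include the attached inoculum, so returning to it does not mean a clean surface.

You could conclude that P68 plus 0.125 mg/L amoxicillin reverses surface growth that either agent alone only slows, most likely through enhanced lysis. That supports phage–antibiotic synergy under these conditions, since two modest reductions would ordinarily predict continued, slower accumulation. To put a number on killing or claim eradication, add viable counts from the crystal and effluent, removing free phage before plating.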